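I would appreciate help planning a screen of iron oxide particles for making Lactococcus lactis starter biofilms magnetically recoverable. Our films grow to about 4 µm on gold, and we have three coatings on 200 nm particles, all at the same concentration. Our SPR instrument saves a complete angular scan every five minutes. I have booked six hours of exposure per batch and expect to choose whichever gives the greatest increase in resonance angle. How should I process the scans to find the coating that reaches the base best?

Your six-hour window could end while the angle is still falling. The plasmon sees just the bottom 300–400 nm, where biofilm loosening can outweigh incoming particles for something like eight hours. Even a successful coating could look like a failure. Make minimum reflectivity your main readout, because particles that absorb or scatter near the gold lift the floor of the dip even during that decline.

Start recording during growth. Fit a narrow region around every dip to obtain its angle θ and minimum reflectivity R, and turn off any scan-by-scan normalisation. Expect θ to climb and R to pass through a small temporary hump. Add particles once both are steady, and call that time t₀.

Run replicates and a particle-free channel. Plot ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀) over time, with that channel's changes subtracted. Your leading coating is the one whose ΔR rises fastest and furthest and stays clear of control and replicate variation. An early negative Δθ establishes neither detachment nor exclusion.

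Next, put ΔR on the vertical axis against Δθ. Look for upward travel, even if it heads left, since weak interaction gives a level trace. Extend the booking to 24–48 hours if you can, because θ later passing its baseline would support basal accumulation.

Skip waveguide tracking. That faint feature can disappear as the total internal reflection edge rounds, and maturing films show rounding without particles.

Finally, check for a higher basal imaginary refractive index in a Fresnel model with separate basal and bulk layers, accepting poor fits if the film turns patchy. Locate the particles by confocal imaging too, as restructuring alone can increase R. Support for this approach is narrow, so your organism and material may give different timings and magnitudes. Keep size, composition and dose matched, and do not assume a flat ΔR would exclude much smaller particles.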